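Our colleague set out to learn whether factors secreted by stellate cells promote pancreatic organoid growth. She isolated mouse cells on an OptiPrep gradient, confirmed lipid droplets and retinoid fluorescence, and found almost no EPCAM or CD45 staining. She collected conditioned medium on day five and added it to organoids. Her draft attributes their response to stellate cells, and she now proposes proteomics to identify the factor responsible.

The source of the activity needs to be established before she pays for proteomics. Her checks cannot distinguish stellate cells from co-purifying mesothelial cells, which may account for roughly a third of such a culture and secrete into the same medium. That estimate has limited support, so she needs her own count.

She should co-stain day-five wells for SCA1 and GPM6A, scoring fibroblasts and mesothelium respectively as fractions of all nucleated cells. Alongside this, qPCR should compare mesothelial Msln and Upk1b with fibroblast Dpt and Ly6a.

If mesothelium is appreciable, the key change is to select for SCA1. She should sort retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45, then repeat both assays. GPM6A-positive cells should become scarce, and Msln and Upk1b should fall steeply while Dpt persists. She should also compare Acta2 with unsorted cultures, since activation during sorting could alter secretion.

She can then retest medium from matched cell numbers. If the purified fibroblasts still promote growth, theirs is the medium to analyse.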